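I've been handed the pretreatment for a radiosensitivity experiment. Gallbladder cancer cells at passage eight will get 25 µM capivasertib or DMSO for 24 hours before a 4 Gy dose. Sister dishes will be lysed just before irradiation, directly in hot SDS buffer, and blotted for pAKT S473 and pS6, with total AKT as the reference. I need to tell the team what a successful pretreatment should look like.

The familiar worry is losing phosphates during harvest, but hot SDS stops phosphatases promptly.

I'm less comfortable that our reference spends a whole day bound by the drug. Normalising assumes that the standard ignores the treatment, and if it declines, everything divided by it is pushed upward. I remember that the standard E. coli promoter J23101 can be repressed by the regulator LuxR with its inducer, for unknown reasons. Growth looks normal, yet every promoter measured against it seems too strong.

Total AKT would be my J23101. If it and pS6 both halved, their ratio wouldn't budge, and I'd call a working pretreatment a failure. Any pAKT increase would be exaggerated too. And this exposure can in fact lower total AKT in gallbladder cells that remain viable.

So I'll tell the team to expect lower pS6, steady actin and quite possibly less AKT. I expect pAKT to rise even though the drug-bound kinase is inactive, but it falls in some settings. About three pilots, with viability checks, should settle its direction and our limits before we irradiate anything. I'll quantify every band against actin and pass evenly loaded batches with reduced pS6, confirmed by pPRAS40. AKT loss will be neither a requirement nor grounds for rejection.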